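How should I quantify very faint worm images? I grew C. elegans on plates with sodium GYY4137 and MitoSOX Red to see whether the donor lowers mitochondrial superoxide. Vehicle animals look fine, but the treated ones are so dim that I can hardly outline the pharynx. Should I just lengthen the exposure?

Suspect the probe first. GYY4137 at 100 µM can quench 10 µM MitoSOX on the plate, which looks just like superoxide suppression. Longer exposure won't fix that. The evidence is slim, so check wormless plates, then buffer containing xanthine and xanthine oxidase. Compare dye plus donor against dye plus vehicle, subtracting their dye-free blanks. A consistently weaker donor signal makes co-exposure unreliable. For your worms, pilot treating without dye, washing three times in M9, and briefly staining both groups on donor-free plates. Confirm any remaining decrease with another redox readout.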